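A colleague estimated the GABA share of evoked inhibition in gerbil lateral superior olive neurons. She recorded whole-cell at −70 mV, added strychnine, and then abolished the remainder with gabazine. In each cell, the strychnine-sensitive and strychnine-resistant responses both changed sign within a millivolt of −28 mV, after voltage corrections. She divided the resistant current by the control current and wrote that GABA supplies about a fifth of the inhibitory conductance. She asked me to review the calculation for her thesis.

Most people would start by dividing the current left in strychnine by the control current, and here that is correct.

The calculation becomes misleading when the components have unequal driving forces. GABA-A and glycine IPSCs can reverse 10–15 mV apart in a dialysed cell, sometimes about 30 mV negative to calculated ECl, so a routine holding potential may conceal one. That calls for separate current-voltage curves and a comparison of slopes. It is not found consistently across laboratories, and the way to check is to locate both reversals in one's own cells.

Hers both lie at −28 mV. Each component therefore has a driving force of −42 mV, which cancels:

I_GABA/(I_GABA + I_gly) = g_GABA/(g_GABA + g_gly).

A millivolt either way hardly matters at that distance. She can finish with the recordings she has, as follows.

1. Select stable sweeps from the control period and from full strychnine block, with the same stimulus and comparable series resistance.
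2. Subtract the prestimulus baseline and average the sweeps for each condition.
3. Use the trace with both antagonists to document that the resistant response was GABA-A mediated.
4. Measure mean current over one fixed window, such as 4–20 ms after stimulus onset, in both conditions.
5. Assign the strychnine value to GABA and control minus strychnine to glycine.
6. Divide the GABA value by control for each cell, then summarize those fractions across cells.

The thesis should give the holding potential and shared reversal. It should also specify the stimulus and window, because GABA responses tend to last longer and gain weight with prolonged stimulation or later measurement. As with any somatic recording, the figure describes conductance seen from the soma and may underrepresent remote synapses.

I told her that the calculation is sound and that her estimate of about a fifth can stay.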